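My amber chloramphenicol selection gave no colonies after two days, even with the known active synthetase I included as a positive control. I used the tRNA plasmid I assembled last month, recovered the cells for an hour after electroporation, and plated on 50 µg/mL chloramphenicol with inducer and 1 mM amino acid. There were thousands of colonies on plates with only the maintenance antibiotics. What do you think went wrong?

I'd suspect the new tRNA plasmid first, assuming it hasn't yet shown suppression. It is shared by every sample, including your positive control. The maintenance plates show that the cells survived and took up plasmid, but not that they make functional tRNA. Sequence the whole plasmid, checking the anticodon, promoter, processing flanks and terminator, and confirm that the tRNA matches your synthetase. Check the amber cat gene too. Even a correctly assembled cassette can be poorly processed, so if the flanks differ from a proven construct, copy that cassette exactly.

Next, the selection may be too abrupt. If recovery lacked inducer and amino acid, the cells met chloramphenicol with almost no CAT, and the drug blocks the translation needed to make more. Recover for an hour in SOC, then grow for three to four hours with maintenance antibiotics, inducer and amino acid before plating. Leave glucose out of that step and the plates if you induce with arabinose. Also, 50 µg/mL can be too much for a modestly active pair.

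Less likely is a bad amino acid or inducer stock. Make both fresh, add them to cooled agar, and confirm that the control synthetase accepts this particular amino acid.

To distinguish these, take positive control colonies from your maintenance plates, preinduce them, and spot dilutions on 0, 10, 20, 35 and 50 µg/mL chloramphenicol, with and without amino acid. Include a proven tRNA plasmid and stop-free cat if available. Growth at 50 now implicates the recovery, while amino acid-dependent growth only at lower doses means excessive stringency. If only the proven tRNA works, replace yours. If neither works but stop-free cat does, check the stocks, synthetase expression and amber reporter. If even stop-free cat fails, remake the plates.

Hold the library until the control works, then use the lowest concentration that clears background. If those thousands of colonies were your whole transformation, you'll also need better efficiency to cover a typical library.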